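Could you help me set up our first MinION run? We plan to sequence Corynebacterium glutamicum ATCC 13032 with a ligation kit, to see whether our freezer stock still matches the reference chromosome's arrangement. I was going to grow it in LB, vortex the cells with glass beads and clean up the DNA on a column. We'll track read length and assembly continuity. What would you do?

I would replace the vortexing, since a nanopore read can't be longer than its molecule and mechanical disruption can cut DNA to under 10 kb or so.

Begin with a Zymolyase and detergent lysis. C. glutamicum has none of the yeast glucan that this enzyme is sold to digest, yet the full recipe supports a one-scaffold PacBio genome from isolate BRC-JBEI 1.1.2. Both your strain and your instrument go beyond that, so run a pilot.

Spin down a saturated 25 ml culture. Add 30 units of Zymolyase 100T in 2 ml of buffer made with 5 mM DTT, 2 mM EDTA, 250 mM NaCl, 1 mg/ml RNase A, 2% w/v SDS and 2% v/v each of Triton X-100 and Tween-80. Hold it at 50°C for 30 minutes and at 37°C for 3 hours, inverting now and then. Purify with phenol:chloroform:isoamyl alcohol and then isopropanol.

Look for fragments in the region of 20 kb, without counting on ultra-long DNA. If yield, purity and a short test run are satisfactory, commit the flow cell.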